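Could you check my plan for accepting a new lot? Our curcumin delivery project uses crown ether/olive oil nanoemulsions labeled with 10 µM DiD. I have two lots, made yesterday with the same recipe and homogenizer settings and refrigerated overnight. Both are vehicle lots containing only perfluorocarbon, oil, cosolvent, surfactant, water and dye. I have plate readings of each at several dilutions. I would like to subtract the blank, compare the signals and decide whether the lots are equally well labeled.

Your direct comparison is appropriate. Brightness becomes a doubtful guide to labeling when a drug shares the droplets with the dye. Curcumin can dim DiD in that setting even though their spectra are far apart. Neither of your lots contains a drug, however, and their oil content and storage also match, so go ahead as planned.

1. Confirm that both lots were resuspended before sampling and read at 644/665 nm with the same gain.
2. Subtract the blank and average the replicate wells at each dilution.
3. Plot signal against the fraction of neat emulsion, and keep the range where both curves are linear.
4. Fit a line for each lot and divide one slope by the other.
5. Accept the labeling as equivalent if the ratio lies within your usual lot tolerance around 1.

If one lot is dimmer, look for ordinary preparation faults, such as a pipetting error in the dye stock or material lost during homogenization. This decision needs no extra formulation or change of reporter.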